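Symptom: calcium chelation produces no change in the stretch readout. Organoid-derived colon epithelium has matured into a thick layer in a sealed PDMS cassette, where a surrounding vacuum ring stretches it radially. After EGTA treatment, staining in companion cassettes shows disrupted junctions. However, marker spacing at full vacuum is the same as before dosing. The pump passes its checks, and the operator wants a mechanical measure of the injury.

**Likely cause:** The silicone sets how far the membrane stretches, so even complete cell loss may leave that distance unchanged. Return speed can be much more sensitive. In a simple interpretation, τ ≈ (η_device + η_tissue)/(k_device + k_tissue), and cells can contribute substantial damping η with negligible stiffness k. A mature layer may make recovery take about half again as long.

**Remedy:** Measure the retardation time, τ_c, beginning with undosed cassettes.

1. Apply several vacuum levels and verify that steady strain rises linearly, as the model requires.
2. Let the membrane settle at about 10% strain, then release the vacuum suddenly.
3. Record at least five seconds at ten frames per second or faster, keeping the markers sharp as they shift vertically.
4. Calculate strain as the fractional change from resting marker spacing. Skip any immediate jump, fit ε(t) = ε_rest + A·exp(−t/τ_c) and look for patterns in the residuals.
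5. Dose and take repeated readings. Follow untreated cassettes for equally long to establish that their values stay constant.
6. Finish with about an hour of trypsin, verify that the cells are gone and record again through identical pneumatics. Without this reference, you cannot separate the tissue's effect from silicone and air-line delays.
7. Compare each τ_c with its own stripped value. Injury should narrow the gap by more than the variation among releases and cassettes.

**If there is still no signal:** Look for sluggish venting or an immature, flat culture. The effect has not appeared consistently in all laboratories, so establish that healthy and stripped cassettes differ, and that shortening accompanies junction loss, before trusting a negative result. Do not convert τ_c into a tissue modulus, because it belongs to the entire assembly.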